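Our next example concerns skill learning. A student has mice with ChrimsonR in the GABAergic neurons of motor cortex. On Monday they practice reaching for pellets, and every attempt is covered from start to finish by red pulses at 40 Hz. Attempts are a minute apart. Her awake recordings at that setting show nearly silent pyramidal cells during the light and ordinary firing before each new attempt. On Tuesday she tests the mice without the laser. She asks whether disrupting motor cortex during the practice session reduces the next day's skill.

Should she change her pulse rate? Think about when that becomes necessary. Driving inhibitory cells through ChrimsonR can hold cortex down much longer than channel closing or GABA-A decay would predict. If you are trying to separate a cue from the delay immediately after it, a fast train may silence both, and you will blame the wrong period. For that question you would start near 10 Hz and find the lowest rate that does the job.

Now look at what she is separating. Practice is on Monday, and the test is on Tuesday. She makes no claim about any particular moment within practice. If suppression runs on a little after a reach, it still falls inside the session she meant to disrupt, and she already knows that firing recovers between attempts. Her 40 Hz setting can stay.

So she proceeds in the ordinary way. First, she randomly assigns opsin-expressing mice to practice with or without light, and adds an illuminated group expressing only a fluorescent protein. That group accounts for heating and for seeing the laser. Second, she checks the power at the patch cable tip, so that the animals receive the setting she recorded with. Third, she offers every mouse the same number of attempts and counts the reaches actually made, because silencing may reduce practice itself. Fourth, she tests all the mice on Tuesday, tethered but unlit, and has the videos scored blind. Fifth, she divides successful reaches by attempts for each mouse and compares the groups, treating the animal as the unit of analysis. Finally, she confirms expression and fiber placement in sections.

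If the silenced group does worse than both controls, she can conclude that disrupting this cortex during practice impaired later performance. That is exactly the question she asked.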